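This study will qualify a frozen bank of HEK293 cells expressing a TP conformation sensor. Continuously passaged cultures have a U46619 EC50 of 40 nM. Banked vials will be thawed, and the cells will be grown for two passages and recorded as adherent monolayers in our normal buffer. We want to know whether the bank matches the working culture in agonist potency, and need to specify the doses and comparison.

The concentration range will stay centred on 40 nM. A higher range is warranted when prostanoid receptors are assayed in permeabilized cells or freeze-thawed fragments, where affinity can fall even with an unamplified sensor. For fragments, one would anticipate a 10- to 30-fold higher EC50 and verify it against intact cells, since laboratories have obtained mixed results. Our cells will have grown for two passages after thawing, so the recorded receptors will sit in living, intact cells. Their frozen storage gives no reason to shift the doses.

1. Banked and working cultures will receive vehicle and 1.2, 4, 12, 40, 120, 400 and 1,200 nM U46619, side by side on three separate days.
2. We will subtract the vehicle response, review the amplitudes and confirm a plateau before normalization.
3. Each curve will be fitted with a four-parameter logistic model, and the paired difference in log EC50 will be reported with its confidence interval.

The bank will be accepted if that interval lies within the assay's established tolerance.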